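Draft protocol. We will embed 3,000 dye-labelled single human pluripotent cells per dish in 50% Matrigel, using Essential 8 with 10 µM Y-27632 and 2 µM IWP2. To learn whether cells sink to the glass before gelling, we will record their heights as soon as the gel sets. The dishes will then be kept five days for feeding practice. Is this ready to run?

Comments. Isolated cells are being asked to live on a minimal recipe, and a missing supporting ingredient can make capable cells look feeble. In sparse Matrigel cultures in albumin-free Essential 8, Y-27632 alone can leave many dying, while adding 1% albumin can give survival comparable to CloneR. Labs differ on this, so anyone counting colonies should check it.

That error, however, needs survival to enter the measurement. Your practice dishes may well grow poorly, but later deaths cannot change heights already recorded. Run it as written.

1. Mix 100 µL of cell suspension with 100 µL of cold Matrigel.
2. Let it set at 37°C for 30–60 minutes.
3. Image the full depth, and calculate the fraction of cells touching the glass.
4. Add 3 mL of your medium.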